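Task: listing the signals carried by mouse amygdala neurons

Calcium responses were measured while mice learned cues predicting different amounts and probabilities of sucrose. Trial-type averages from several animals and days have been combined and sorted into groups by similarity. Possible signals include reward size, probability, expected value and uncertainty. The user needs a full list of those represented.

Likely trap: Choosing the list that maximises adjusted mutual information (AMI) between clusters and nearest-variable labels tends to leave signals out.

Cause: Expected value correlates with size and probability, and pooling broadens clusters, so separate groups can fuse.

Remedy: Establish the list's length by regression, admitting each variable that accounts for a further 5% or more of responses. Label responses by their closest signed candidate using cosine similarity, and compare AMI among subsets of that length.

Check: The shortfall is unestablished for amygdala, so test recovery on simulated populations with matching correlations and variability.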